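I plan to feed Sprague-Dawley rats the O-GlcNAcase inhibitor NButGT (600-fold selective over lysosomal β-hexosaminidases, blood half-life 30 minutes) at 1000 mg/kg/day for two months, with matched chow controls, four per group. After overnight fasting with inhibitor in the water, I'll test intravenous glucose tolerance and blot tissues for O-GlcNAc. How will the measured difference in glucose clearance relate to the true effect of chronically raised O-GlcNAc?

NButGT competitively blocks O-GlcNAc removal, so the modification stays high as long as inhibitor keeps arriving. A 30-minute half-life would matter with occasional injections, but your rats take it in with every meal, and the water covers the overnight fast.

Could they dip to baseline between meals or during the test? Your dose is roughly 4 mmol/kg/day, which with reasonable absorption should give average levels of tens of micromolar or more, against an inhibition constant around a micromolar or below. That leaves several half-lives of margin, and accumulated O-GlcNAc then takes hours to fall. Lysosomal hexosaminidases might be partly inhibited at the peaks, but with 600-fold selectivity and their large spare capacity, I wouldn't expect that to alter glucose handling.

So the measured difference should be a fair estimate of the effect of chronically raised O-GlcNAc, with your blots confirming the elevation. Four rats per group will make it imprecise, so report the confidence interval, but I see no reason for a substantial bias in either direction.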